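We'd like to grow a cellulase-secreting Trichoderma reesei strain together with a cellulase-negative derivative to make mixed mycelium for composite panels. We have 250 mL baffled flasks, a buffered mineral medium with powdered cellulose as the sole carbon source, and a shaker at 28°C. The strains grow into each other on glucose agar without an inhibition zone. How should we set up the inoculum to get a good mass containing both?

Antagonism is the usual fear when pairing fungi, but their behaviour on glucose gives you little reason to expect it. I would look harder at the fact that two strains will eat what only one can unlock. Such an arrangement can shrink the total crop, probably because the partner paying for the enzyme is left with too little food to expand.

Your derivative will take up sugars freed by its parent's cellulases. An innocent-looking half-and-half inoculum might therefore give very little mycelium, and you could end up blaming the cellulose or the aeration.

Non-producers can cut yield far out of proportion to their numbers: in Bacillus on protein, a half share may cost most of it, and 80% can prevent measurable growth. Those figures can't be transferred to Trichoderma. Reports vary between labs, and some fungal mixtures draw level with pure producers or do better.

So run a pilot with 0%, 10%, 20%, 50% and 80% derivative, holding total inoculum constant, at a low and a high cellulose loading. Repeat the mixtures on glucose, where all should grow. Track a biomass marker such as ergosterol, since leftover cellulose adds to dry weight, and let every flask reach its own plateau, even if the pure parent finishes days earlier. Then measure the strain proportions and choose the inoculum that gives enough of both.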